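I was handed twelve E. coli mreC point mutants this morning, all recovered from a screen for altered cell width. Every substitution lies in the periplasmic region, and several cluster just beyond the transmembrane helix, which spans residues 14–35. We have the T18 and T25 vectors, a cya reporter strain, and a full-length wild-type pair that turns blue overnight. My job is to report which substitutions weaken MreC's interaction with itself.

My first impulse is to mutate the existing plasmids, since they preserve the native topology. But anchored fusions can stay strongly positive for every mutant, including defective ones. The membrane may concentrate them enough to saturate the reporter, or endogenous partners may bridge them. Neither explanation is established, but twelve blue spots would settle nothing.

My main construct will therefore be residues 33–367, with no signal peptide. That removes the tail and essentially all of the helix, deliberately leaving the domain in the cytoplasm. I won't trim further, because the membrane-proximal helices may form the interface.

I'll put T18 and T25 at the N-terminus, where the anchor was, and introduce each substitution into both. The wild-type domain must first give a strong signal against empty vectors. Then I'll spot the mutants beside it on 40 µg/mL X-gal and 100 µM IPTG, overnight at 30°C. Anything negative gets an immunoblot, so that I don't mistake degradation for weak binding.

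I'll make full-length versions in parallel for comparison and for testing membrane partners. If a mutant is blue when anchored but pale and stable as a free domain, I'll still score it as weakened.

Support for this approach is narrow and qualitative, so I'll check affected and unaffected representatives in full-length MreC. In a cysteine-free background, I'll place one interface cysteine within about 8 Å of its counterpart, with a more distant site as a negative control. After confirming that the variants retain their width phenotypes, I'll treat cells with 200 µM bismaleimidoethane for 15 minutes on ice, quench, and compare dimer bands with wild type. Less dimer could mean dissociation or altered conformation. Crosslinking is also my fallback if the wild-type domain stays white.

Function needs its own measurement, because weaker self-interaction can accompany either activation or inactivation.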